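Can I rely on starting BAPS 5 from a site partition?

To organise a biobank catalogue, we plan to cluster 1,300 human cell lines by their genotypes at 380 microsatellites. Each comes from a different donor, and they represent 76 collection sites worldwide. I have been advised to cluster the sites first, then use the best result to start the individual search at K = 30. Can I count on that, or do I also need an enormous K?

Yes, you can count on it. In large, worldwide human microsatellite data, that start lifts the score above the best site partition and reaches the same solution as a default search with a very high ceiling. An ordinary start at K = 30 misses clusters. Beating the site score doesn't prove a global optimum, but you don't need an enormous K as well. Run the sites ten times at K = 30 and record the best log marginal likelihood. Start the individual search from that partition, and build your catalogue on the improved result.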